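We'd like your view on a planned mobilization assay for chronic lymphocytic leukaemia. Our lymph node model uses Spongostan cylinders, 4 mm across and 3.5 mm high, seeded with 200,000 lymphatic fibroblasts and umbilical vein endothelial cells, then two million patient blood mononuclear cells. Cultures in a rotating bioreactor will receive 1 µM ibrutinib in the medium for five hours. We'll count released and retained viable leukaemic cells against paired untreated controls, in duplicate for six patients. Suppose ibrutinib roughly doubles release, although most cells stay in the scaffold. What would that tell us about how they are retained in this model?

Ibrutinib inhibits BTK, weakening the B-cell receptor and chemokine signals that activate integrins and hold leukaemic cells against stroma. Five hours is long enough for adhesion to loosen and generally too short for much killing. Counting both released and retained viable cells lets you calculate the fraction mobilized, and the paired controls account for shedding caused by rotation.

Might the remaining cells simply never have met the drug? No point in the cylinder is more than 1.75 mm from a surface, and Spongostan is an open, liquid-filled sponge. A molecule of about 440 Da diffuses that far in roughly an hour or so, and rotation keeps the surrounding medium mixed. A couple of million small lymphocytes occupy only around 1% of its volume, so they form little barrier. Binding to protein will slow entry somewhat, but ibrutinib inactivates BTK irreversibly at nanomolar concentrations, so even a small fraction of 1 µM is sufficient. Poor penetration is therefore an unlikely explanation for most cells staying put.

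A doubling that is consistent across the six patients would show that retention is partly an active, ibrutinib-sensitive process, consistent with BTK-dependent adhesion and the mobilization seen in treated patients. Most cells remain held over five hours despite exposure, so other interactions, such as BTK-independent adhesion to stroma and matrix or physical lodging in the pores, are enough to retain the majority on that timescale.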